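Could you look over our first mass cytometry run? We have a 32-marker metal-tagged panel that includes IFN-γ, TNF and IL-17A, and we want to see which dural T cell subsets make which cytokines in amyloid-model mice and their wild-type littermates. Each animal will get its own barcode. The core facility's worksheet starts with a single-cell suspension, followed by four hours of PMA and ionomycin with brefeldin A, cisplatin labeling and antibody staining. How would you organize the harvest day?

I would depart from the worksheet in one place: do the four-hour activation on whole duras, and make the suspension afterwards. Activating dural cells after enzymatic isolation has been reported to leave substantially fewer alive. That loss occurs before any instrument is involved, and a mass cytometer records only part of what you load, so small subsets could become uncountable.

1. Collect each membrane in ice-cold PBS without mincing it.
2. Incubate it at 37°C in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A.
3. After four hours, move it into collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL for 30 minutes at 37°C. Including brefeldin A here is untested but sensible, as its block is reversible.
4. Disperse, filter and wash the cells, then rejoin the worksheet at cisplatin labeling.

Rehearse both versions on matched spare mice, because the reported benefit comes from one group and has no figure attached. Compare viability, live T cell numbers and cytokine signal above a whole dura given only brefeldin A.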